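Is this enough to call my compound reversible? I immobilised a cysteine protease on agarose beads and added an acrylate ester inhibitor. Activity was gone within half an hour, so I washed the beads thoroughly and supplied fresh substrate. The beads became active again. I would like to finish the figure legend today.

Not yet. A weak Michael acceptor may block the site within minutes but need hours to attach permanently, so losing activity doesn't tell you when to wash. Treat separate bead portions for 1 and roughly 12 hours, checking that enzyme and compound tolerate the wait. Wash them, then divide each settled rate by that of vehicle beads aged and washed identically. Substantial, unchanged recovery supports reversibility over that interval. A decline towards zero points provisionally to slow inactivation. For today, state the exposure time and leave the mechanism undetermined.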